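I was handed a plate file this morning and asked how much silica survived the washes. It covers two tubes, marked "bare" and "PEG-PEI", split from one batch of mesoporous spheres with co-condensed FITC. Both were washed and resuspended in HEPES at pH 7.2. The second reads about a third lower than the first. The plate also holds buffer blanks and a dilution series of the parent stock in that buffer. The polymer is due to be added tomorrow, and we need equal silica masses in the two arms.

The label on the second tube makes me pause, because adsorbed PEG-PEI can strongly dim this kind of particle. If that tube were already coated, a curve made from bare stock could badly underestimate its contents. But the polymer goes in tomorrow. At the time of this reading, both tubes held the same bare spheres in the same buffer as the standards. I can use the existing curve directly.

Here is what I need to do.

1. I'll check that all wells were read at the same volume and gain, that none saturated the detector, and that replicates agree.
2. I'll subtract the mean buffer blank from the standards and fit signal against silica concentration. Both samples must lie within the straight part of that curve, or I'll dilute and reread them.
3. For each tube, I'll calculate concentration = (signal − blank)/slope, then multiply by any dilution made for the plate.
4. I'll multiply concentration by the resuspension volume to get the mass recovered. Dividing that by the mass originally put in the tube gives the recovery through the washes.
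5. I'll choose a target mass that both tubes can supply. The volume to take from each is the target mass divided by its concentration, and I'll bring both portions to the same final volume with HEPES.

If the resuspension volumes were equal and the tubes were well mixed, the second simply holds about a third less silica. Losing part of a loose pellet while removing supernatant would explain that, so I'll ask whether anything was noticed during washing.

Nothing here calls for dissolving the particles or making a second curve. I'll send back the two concentrations, the recoveries and the volumes to pipette, so that tomorrow's polymer dose is based on the silica actually present.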